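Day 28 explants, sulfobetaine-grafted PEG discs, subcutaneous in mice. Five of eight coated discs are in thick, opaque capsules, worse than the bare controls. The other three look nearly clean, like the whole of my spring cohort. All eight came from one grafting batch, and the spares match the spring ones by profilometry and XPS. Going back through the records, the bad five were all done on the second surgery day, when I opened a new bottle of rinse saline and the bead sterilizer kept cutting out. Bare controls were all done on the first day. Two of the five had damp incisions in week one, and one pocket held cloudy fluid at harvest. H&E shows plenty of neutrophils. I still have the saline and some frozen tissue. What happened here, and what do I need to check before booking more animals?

Your best bet is bacterial contamination on the second surgery day. Damp incisions, cloudy fluid and abundant neutrophils at day 28 all point to infection, while the three clean discs and matching spares largely clear the coating. Because every bare control was done on day one, this cohort can't show that coated discs are worse.

The faltering sterilizer is the likeliest source, followed by live bacteria in the saline. Endotoxin in the saline could contribute, but alone it explains persistent pus less well. I'd check in this order:

1. Gram stain sections from all eight coated discs and a few controls, looking closely at the disc surface. Bacteria confined to the bad five would largely settle it, though a negative stain can miss sparse biofilm.
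2. Homogenize some frozen tissue and culture it on blood agar and in broth. Freezing lowers recovery, so reserve some for 16S PCR and sequencing, alongside clean tissue and an extraction blank. Staphylococci would suggest skin or instruments, whereas Pseudomonas or Ralstonia would suggest fluids.
3. Filter and culture the saline, and run an LAL endotoxin test against an unopened bottle, ideally from the same lot. The same organism in saline and tissue implicates the bottle, although it could have been contaminated after opening.
4. Check that the sterilizer holds its rated temperature, usually about 250 °C, through a whole session. Repair or replace it regardless.

If everything is negative, test spare discs for sterility and endotoxin, which XPS and profilometry won't reveal. Then ask your vet to review skin preparation, closure and that day's housing.

You can book once these checks are back and the sterilizer is fixed, without remaking the coating. Use autoclaved instruments and single-use saline, randomize coated and bare discs within each day, and start with three or four mice per group. Swab any suspicious pocket before fixing it, and report the five as suspected infections.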